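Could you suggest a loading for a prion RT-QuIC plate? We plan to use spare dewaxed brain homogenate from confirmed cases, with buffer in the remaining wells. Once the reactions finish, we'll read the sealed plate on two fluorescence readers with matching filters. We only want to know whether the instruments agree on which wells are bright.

Putting plenty of a weak sample into an amplifying assay would normally give me pause, because a signal need not come from the target. With dewaxed brain at tissue dilutions of 10⁻² or 10⁻³, even negatives can react, for unknown reasons. That is why diagnosis requires cleanly cut sections and one dilution validated against many negatives.

To mislead you, however, such a reaction must be taken as evidence about the tissue. You are comparing two measurements of the same well, and both instruments should see its fluorescence however it arose. Go ahead at 10⁻³, which is 1:100 of a 10% homogenate. Load 2 µL into 98 µL, and compare the final readings well by well.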